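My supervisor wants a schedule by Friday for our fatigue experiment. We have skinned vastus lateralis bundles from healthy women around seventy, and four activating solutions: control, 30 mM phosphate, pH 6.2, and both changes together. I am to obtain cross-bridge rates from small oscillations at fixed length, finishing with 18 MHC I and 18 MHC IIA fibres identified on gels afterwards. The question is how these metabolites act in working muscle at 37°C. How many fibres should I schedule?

A quick estimate would write off most fast fibres and nearly double my workload. Guessing 70% failure and 55% abundance gives about 110 fibres. Retreating to 25°C would be worse, because phosphate plus acid can shift IIA kinetics in opposite directions at the two temperatures.

Heat damage seems to depend heavily on mounting and movement. With reinforced ends, a first activation in the cold and tiny oscillations, I should lose only about 5% of either type over three minutes. MHC I, at roughly 35% of fibres, then becomes limiting. Rounding up 18/(0.95 × 0.35) gives 55, and a cautious 12% loss gives 59. I will schedule 59 and handle each as follows.

1. I fix the ends 1–2 mm apart with dyed glutaraldehyde and place new T-clips on those regions.
2. I use solutions containing 15 mM creatine phosphate, creatine kinase, 5 mM ATP and 1 mM dithiothreitol.
3. I give one maximal activation at 15°C and 2.65 µm sarcomere length, then relax and restore that spacing.
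4. I take 1–2 minutes to reach 37°C in relaxing solution, reset the force baseline, and enter low-EGTA pre-activating solution.
5. I measure the four plateau tensions in random order. Without relaxing, I revisit them in that order for about 40 seconds each, oscillating by 0.05% of length at 3–200 Hz.
6. I fit each modulus to Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω). Here ω is angular frequency, α is 1/s, and the first term represents structural viscoelasticity. B and C are cross-bridge magnitudes, while 2πb and 2πc give force-production and detachment rates.
7. I compare tension before and after every sweep, excluding fibres with drops above 10% or poor fits.

The precautions have not been tested individually, and my allowance reflects one laboratory's experience and may miss preparation breakages. I will therefore keep every step, compare tension loss across types and solutions, and update abundance from my gels. Should exclusions clearly pass 12%, I will troubleshoot fixation and handling first.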